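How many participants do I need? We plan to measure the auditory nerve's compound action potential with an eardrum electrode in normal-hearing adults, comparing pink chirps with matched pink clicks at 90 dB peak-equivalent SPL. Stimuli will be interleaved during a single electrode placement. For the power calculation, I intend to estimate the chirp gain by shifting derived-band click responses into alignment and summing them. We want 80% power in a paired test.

Best answer: Electrode position usually dominates the variance, but both your conditions share one placement.

Your effect size comes from a simulation that moves components while holding their sizes fixed. That can mislead whenever the real manipulation also separates inputs converging on one component. Their combined response may become smaller, and shifting old recordings can never show it.

Loud low frequencies excite the cochlear base, and a real chirp delivers them before the base's own frequencies. Your potential reflects the same nerve activity as brainstem wave I, which relies strongly on that region. I therefore suspect that you'll overestimate the gain and recruit too few people, or chase a gain that is barely there.

In scalp recordings at this level, chirps make basal contributions smaller, probably by desynchronising their two drives. Pink weighting aggravates this with no extra percentage gain apically. It yields less benefit than white even for wave V, and little or none for wave I.

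The size at the eardrum needs measuring, so pilot real chirps and clicks in both spectra. Record in quiet and in spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses. Negative chirp-minus-click differences in basal bands would support the suspicion. Choose your spectrum from the pilot, and calculate the sample size from a cautious estimate of its measured broadband difference and variability.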